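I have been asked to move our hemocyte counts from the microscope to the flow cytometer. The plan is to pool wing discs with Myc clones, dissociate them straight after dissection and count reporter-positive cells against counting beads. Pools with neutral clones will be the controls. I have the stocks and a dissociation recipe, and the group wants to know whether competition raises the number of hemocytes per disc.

Once I dissociate, a casually stuck hemocyte counts the same as a recruited one. The loose load varies widely, so I must select while the discs are intact. My instinct is to save every cell, but controls shedding more than competing discs is the very effect I need. Harsh rinsing could empty both.

I'll start with an imaging reference, fixed in 4% paraformaldehyde for 30 minutes at room temperature. Controls and known recruiters will get zero through five 10-minute washes in PBS with 0.1% Tween-20, turning gently. I'll plot counts at each step and look for low, tight controls beside recruiters that still carry cells, probably at three or four washes. Nuclear area will give me a separate check on flattening.

Labs disagree about this effect, and I can't assume it transfers to unfixed tissue. I'll repeat the series on live discs in detergent-free buffer before dissociation and compare it with imaging. If they agree, I'll freeze the settings for fresh pools and report wash-resistant hemocytes per disc, with wash number, duration and agitation.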